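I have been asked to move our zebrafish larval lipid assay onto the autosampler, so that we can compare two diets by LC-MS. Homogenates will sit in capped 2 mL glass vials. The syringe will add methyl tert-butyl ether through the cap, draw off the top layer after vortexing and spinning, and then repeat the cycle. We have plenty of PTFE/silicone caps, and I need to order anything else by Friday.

Counting the needle entries, I get at least four per cap, with shaking in between. That will crack the PTFE film and let ether wash the silicone underneath. The resulting polysiloxanes could suppress my lipids and use up fragmentation scans. Pre-slit caps probably would not help, since their silicone is already exposed.

So my main purchase is plain PTFE discs with nothing behind them. I expect roughly a hundredfold less siloxane signal, although that depends on supplier and puncture count and does not promise more identifications. I also need a conical side-port needle, point style 5, because a blunt one can core the discs and block the syringe.

The holes will stay open. I can manage that by adding labeled standards first, holding vials at about 4°C, and working promptly. I will not store extracts under pierced discs.

Before using any larvae, I will put blanks with each closure through the whole program and compare the peaks spaced 74.019 Da apart. I will also look for debris and leaks, and weigh pierced vials before and after the longest wait.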